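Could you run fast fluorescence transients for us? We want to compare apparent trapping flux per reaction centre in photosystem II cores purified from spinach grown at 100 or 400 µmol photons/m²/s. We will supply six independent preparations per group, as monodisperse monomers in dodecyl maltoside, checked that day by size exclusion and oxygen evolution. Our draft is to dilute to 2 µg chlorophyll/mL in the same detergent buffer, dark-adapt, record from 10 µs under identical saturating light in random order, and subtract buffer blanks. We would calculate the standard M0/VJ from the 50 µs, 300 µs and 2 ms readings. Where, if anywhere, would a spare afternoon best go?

M0/VJ divides the early fluorescence rise by the rise reached at 2 ms, so anything that changes the curve's shape can look like a change in trapping. In membranes, excitation sharing between neighbouring centres is one such influence. Here the particles are dilute, separate monomers, checked that day and kept in the same detergent buffer, which leaves little scope for connectivity or aggregation to differ between groups.

Could the optics or sample condition create a difference? At 2 µg chlorophyll/mL, reabsorption and light gradients should be small. Blanks handle background, identical illumination matters for a flux and is already specified, and random order spreads ageing across groups. Donor-side damage could distort the rise, but oxygen evolution would reveal a substantial imbalance.

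Does the 2 ms reading mean what it does in a leaf? Not exactly, since cores lack the membrane plastoquinone pool and often lose QB, and fluorescence yield reflects more than QA reduction. Still, restricted onward transfer is close to the condition the calculation tries to approximate. You are comparing an apparent quantity between like preparations, and recording from 10 µs preserves the early curve, so an unusually fast rise would be visible without another experiment.

The likeliest disappointment is therefore a clean result with no difference. Acclimation to growth light changes antenna size largely through the peripheral light-harvesting complexes, and purification removes those, leaving an essentially fixed pigment complement. Would that waste the work? It would if the aim were to infer antenna size or trapping in the leaves. Your stated comparison concerns the cores themselves, however, and similar values across six independent preparations per group would be a legitimate answer about them. Adding leaves or thylakoids would address a different question.

None of these concerns earns the spare afternoon. We should run the transients as drafted and report the result as you have framed it, as apparent trapping flux per reaction centre in isolated cores.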